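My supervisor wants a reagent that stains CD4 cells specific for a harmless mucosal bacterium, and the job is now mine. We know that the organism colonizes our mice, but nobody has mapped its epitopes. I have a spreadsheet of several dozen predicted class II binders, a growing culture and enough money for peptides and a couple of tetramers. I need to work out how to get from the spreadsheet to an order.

There are two things I need from a screen: enough specific cells to count, and evidence that their epitope gets processed out of the bacterium. Injecting bacteria and recalling with peptides could fail on the first. The response probably covers so many targets that a worthwhile one might yield only a handful of spots. If I immunize with peptides, I build up those cells deliberately, and whole killed bacteria in the wells can answer the processing question.

I'll start by favoring plentiful secreted or surface proteins. Anything in a cleaved signal peptide moves down, as does anything with a strong second register that would muddy the tetramer.

Each mouse gets a nine-peptide pool under the skin, containing 100 µg of each and 25 µg LPS in incomplete Freund's adjuvant. Controls get the same mixture without peptides.

Twelve days on, I'll isolate CD4 cells from spleens and draining nodes and seed ELispot wells with 500,000, together with 300,000 irradiated naive splenocytes. My five separate stimuli are killed bacteria, peptides in threes at 25 µg/mL, an unrelated peptide, ConA and plain medium. I'll try 10⁸ bacteria and adjust to whichever dose best distinguishes primed mice from controls. At roughly 46 hours I'll develop for IFN-γ, because relying on IL-17A could cost me hits.

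With medium counts subtracted, I want primed mice above controls for both bacteria and peptide. I mustn't be tempted by a spectacular peptide well alone, since that fragment may never be presented naturally. Promising trios go into fresh mice, and the last few peptides get their own groups so that I can attribute the bacterial response.

I'll order two tetramers, knowing that passing guarantees neither. This approach rests on one species in C57BL/6 mice, and cultured bacteria may differ from resident ones. My final check is to colonize by our usual route and magnetically enrich draining-node binders. I need more CD44-high CD4 binders than in sham animals, and almost no CD8 staining.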